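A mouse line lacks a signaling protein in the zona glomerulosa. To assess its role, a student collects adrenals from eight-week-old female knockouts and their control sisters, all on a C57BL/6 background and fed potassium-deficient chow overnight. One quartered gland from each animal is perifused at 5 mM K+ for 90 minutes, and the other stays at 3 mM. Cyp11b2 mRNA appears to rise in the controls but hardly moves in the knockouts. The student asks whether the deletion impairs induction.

A hasty conclusion can blame a gene for the absence of a response that the tissue would never have shown. That danger arises with male mouse adrenal fragments, which, on limited evidence, do not induce Cyp11b2 under this stimulus, while female fragments roughly double it. Here both groups are female and received the same diet, so donor sex cannot explain the contrast. The ordinary comparison of genotypes is appropriate.

For every gland, subtract the reference gene's Ct from the Cyp11b2 Ct. Subtract the resting gland's value from the stimulated gland's value to obtain one ΔΔCt per mouse. Confirm that the controls lie near −1, then compare genotypes on this scale, for example with Welch's t test. Report the difference with its confidence interval, and display fold changes as 2^(−ΔΔCt). The animal is the unit of replication, however many pieces were cut.

If the knockout values are convincingly closer to zero, the student can conclude that the deletion impairs potassium-induced Cyp11b2 expression in isolated female adrenal tissue. No redesign is needed.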